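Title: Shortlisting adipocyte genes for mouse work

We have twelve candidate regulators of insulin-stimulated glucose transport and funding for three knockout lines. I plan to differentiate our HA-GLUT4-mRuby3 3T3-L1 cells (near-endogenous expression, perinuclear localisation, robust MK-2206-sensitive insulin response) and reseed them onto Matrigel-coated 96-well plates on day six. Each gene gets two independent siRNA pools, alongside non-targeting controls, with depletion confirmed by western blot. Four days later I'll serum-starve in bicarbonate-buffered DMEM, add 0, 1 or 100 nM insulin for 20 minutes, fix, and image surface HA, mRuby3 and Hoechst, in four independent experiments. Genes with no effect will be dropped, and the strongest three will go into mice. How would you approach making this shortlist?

Several familiar weaknesses of this assay are already covered. Near-endogenous expression and perinuclear localisation argue against reporter overload, and MK-2206 sensitivity shows that the response depends on Akt. The 1 nM dose should reveal sensitivity changes hidden at saturation. Two siRNA pools and western blots address off-target effects and failed depletion, while knockdown after differentiation limits effects on adipogenesis. Bicarbonate-buffered medium is fine under CO₂, and substantial pH drift should show up in your control responses.

What concerns me more is the decision to drop negatives. Your candidates are proposed regulators of glucose transport, but surface HA relative to mRuby3 measures the distribution of an engineered transporter. Assuming the construct uses a heterologous promoter, it will not follow changes in transcription of the native GLUT4 gene. A knockdown could therefore halve endogenous GLUT4 and substantially reduce transport while the reporter moves normally. Taking the ratio could also conceal altered GLUT4 stability, and neither fluorescence channel reports how well transporters work once they reach the surface.

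In each case, depletion would be confirmed, the pools would agree and the insulin response would look healthy, yet you would discard a real regulator. Unless all twelve were chosen specifically as trafficking proteins, that is a plausible loss, and testing only the imaging hits afterwards would not recover it.

I would keep the imaging and make one addition before dropping anything: measure 2-deoxyglucose uptake for all twelve knockdowns in parental 3T3-L1 adipocytes, using the same schedule and insulin doses, with cytochalasin B background subtraction and normalisation to cell content. Parental cells matter because the reporter could mask loss of native transporter. Choose the three on insulin-stimulated uptake that changes consistently with both pools, using imaging to indicate mechanism. I am fairly confident the screen will find strong trafficking regulators, but much less confident that its negatives are safe to discard.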